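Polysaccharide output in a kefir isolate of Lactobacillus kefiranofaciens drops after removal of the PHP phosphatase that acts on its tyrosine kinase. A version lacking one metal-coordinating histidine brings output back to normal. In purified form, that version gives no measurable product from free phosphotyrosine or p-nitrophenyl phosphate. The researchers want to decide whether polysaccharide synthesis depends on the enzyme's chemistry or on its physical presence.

Declaring the role structural would confuse inactivity on small molecules with inactivity on the kinase.

Rescue can come from presence or from remaining catalysis. Isolating presence requires eliminating turnover of the natural substrate, which may survive histidine loss even when small-molecule turnover vanishes.

Hence, incubate mutant with phosphorylated kinase and immunoblot to obtain R, phosphotyrosine divided by total kinase. No turnover implies R(mutant)/R(no enzyme) ≈ 1 after long incubation, while wild type lowers this quotient. Complement with a mutant meeting that condition, preferably at the catalytic arginine. Rescue with persistent kinase hyperphosphorylation then supports a structural role.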